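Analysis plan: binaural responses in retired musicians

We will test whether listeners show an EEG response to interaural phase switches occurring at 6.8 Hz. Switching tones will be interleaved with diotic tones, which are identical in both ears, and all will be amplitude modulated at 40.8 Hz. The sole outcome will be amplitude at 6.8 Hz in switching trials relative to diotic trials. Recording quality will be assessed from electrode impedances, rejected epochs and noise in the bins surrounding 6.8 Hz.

At these rates, switching raises the mean measured steady-state response at 40.8 Hz relative to diotic presentation. This matters when that response is compared across conditions or required to match as evidence of quality. Neither our outcome nor our quality criteria use it, and 40.8 Hz modulation evokes a clear switching response, so the stimulus will stand. We will average accepted epochs by listener and condition, extract the Fourier amplitude at 6.8 Hz, and use a paired test to determine whether switching exceeds the diotic control.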